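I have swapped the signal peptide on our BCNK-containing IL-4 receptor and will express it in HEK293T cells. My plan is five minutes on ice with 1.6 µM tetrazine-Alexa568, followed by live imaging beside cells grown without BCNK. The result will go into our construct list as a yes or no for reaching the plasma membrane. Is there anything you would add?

Your plan is enough. Live-cell tetrazine labeling can slow down with most copies still unmarked, which matters when someone converts dye signal into absolute numbers. The shortfall differs between labs, so anyone counting should check their own labeled fraction.

You are recording only whether the receptor reaches the surface. The stain is specific, and it need not mark every copy to show that. Image both samples at the same settings, without calibration. If healthy cells show a clear membrane outline that the control lacks, enter a yes.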